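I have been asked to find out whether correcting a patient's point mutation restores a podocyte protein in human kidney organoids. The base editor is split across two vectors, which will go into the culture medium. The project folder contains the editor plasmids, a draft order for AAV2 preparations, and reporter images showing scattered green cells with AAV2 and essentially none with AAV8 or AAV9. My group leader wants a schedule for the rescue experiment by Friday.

A failed rescue will mean nothing if hardly any podocytes receive both halves, so delivery comes first. AAV2 looks best in the folder, but nobody tried AAV6. In renal monolayers I would expect AAV6 to reach the great majority of cells and AAV2 around one in ten, and AAV6 can light up most of an organoid. I will hold the order and do the following.

1. I will get the same GFP cassette in AAV6 and AAV2, and reserve untransduced controls. Renal epithelial monolayers go alongside the organoids, because failure in a flat sheet cannot be blamed on tissue depth.
2. I will count a spare well and some dissociated sibling organoids. Volume in mL is cell number × vector genomes (vg) per cell ÷ titre in vg/mL. At my starting dose of 100,000 vg per cell, 50,000 cells would need 5 µL of a 1 × 10^12 vg/mL stock.
3. I will pipette vector straight into the medium, with one intact, mature organoid floating in each well of a low-adhesion 96-well plate.
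4. After 72 hours I will image, dissociate and score live single cells by flow, setting the gate on the controls.
5. I will section other treated organoids, since a glowing surface can conceal a dark centre. PODXL will identify podocytes and LTL proximal tubules. The support for AAV6 here is thin, and I cannot assume it reaches my lineage.
6. I will repeat with the editor in the winning capsid, keeping the lowest adequate dose that neither lowers viability nor raises injury markers.

Even with widespread GFP, a split editor may correct only a few percent, and that figure need not rise steadily. I will schedule sequencing and protein staining across several weeks, and warn my group leader that any rescue may be confined to a few cells.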